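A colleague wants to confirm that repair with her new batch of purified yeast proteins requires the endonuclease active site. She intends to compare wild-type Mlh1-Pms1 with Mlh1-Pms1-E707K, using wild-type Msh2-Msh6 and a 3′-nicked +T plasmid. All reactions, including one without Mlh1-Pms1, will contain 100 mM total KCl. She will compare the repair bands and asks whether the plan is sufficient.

A hasty result at one salt concentration can wrongly clear a mutant. This is known for just Msh2-Msh6-S1036P, which repairs normally at 100 mM KCl but poorly at 140 mM, where wild type is still active. Claims of proficiency therefore call for repair and nicking assays at both concentrations.

Her experiment, however, tests an endonuclease active-site mutant, whose repair defect is plain at 100 mM. Her buffer hides nothing she needs to see. She should proceed as planned and, if E707K gives clearly weaker bands than wild type, conclude that repair depends on the active site.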